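A peptide that dissolves perfectly well can become insoluble once you attach a dye for a binding assay, even away from its binding motif. Nobody knows why. The general point is that a labeled molecule is a new compound, with associations of its own.

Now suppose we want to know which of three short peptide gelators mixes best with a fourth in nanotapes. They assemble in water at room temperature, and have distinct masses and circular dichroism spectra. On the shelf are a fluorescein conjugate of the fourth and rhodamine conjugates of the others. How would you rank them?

Those conjugates are new compounds too, and added bulk or charge can shift who sticks to whom. Where the assay peptide visibly precipitates, ours might quietly mix more, or less, and give us the wrong winner.

In cationic peptide amphiphiles, swapping Cy3 and Cy5 can change the mean and distribution of cross-correlation, even at 5 mol% far from the β-sheet segment. For our tapes that's a suspicion, so image both assignments and see whether the order survives. Then rank the unlabeled peptides. Ask whether each mixture's circular dichroism departs from the weighted sum of its components, and whether their deuterium exchange rates converge, using mass spectrometry. Trust the order on which those agree.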